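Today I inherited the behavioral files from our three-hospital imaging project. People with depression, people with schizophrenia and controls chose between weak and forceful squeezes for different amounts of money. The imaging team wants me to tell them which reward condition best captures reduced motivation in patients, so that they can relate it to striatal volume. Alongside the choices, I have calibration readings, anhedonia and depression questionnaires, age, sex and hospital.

Picking the condition with the biggest pooled difference could send them the wrong way. Some people take the forceful option every time, even for no extra pay, and they can make up about a quarter of patients against under a tenth of controls. With a share p doing that and the others choosing it at rate f, the average is p + (1 − p)f. Patients could then seem to outwork controls for small amounts, while a deficit for large amounts stays buried.

My instinct is to let random effects deal with it, but a normal distribution may describe a cluster at the ceiling badly. I'll write down these steps before looking.

First, I'll plot everyone's forceful-choice proportion by amount, marking always-forceful and always-weak people separately.

Second, I'll report both counts for each diagnostic group and use Fisher's exact test. Labs don't agree on this imbalance, so our counts have to settle whether it applies. If these people are few and evenly spread, little should change.

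Third, I'll run a mixed logistic regression containing group, reward, group by reward, age, sex and hospital, with intercepts and slopes for participants. The complete sample will be primary. I'll repeat it unchanged without the always-forceful people.

Fourth, I'll set the two fits side by side, showing group contrasts and confidence intervals for each amount and for largest minus smallest. This table and the counts matter most.

Fifth, I'll compare flagged people with the rest on symptoms and calibrated force, controlling for diagnosis. Nobody knows why they respond this way. An easy squeeze or a shortcut rule could do it, so I can't label them highly motivated.

Sixth, I'll test symptom associations in both samples, especially whether anhedonia goes with fewer forceful choices at the top amount.

I'm excluding on the outcome, which necessarily drags down whichever group loses more ceiling scores. If the fits diverge, the imaging team gets two findings to follow up: how often each group responds inflexibly, and where the flexible patients differ from flexible controls.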